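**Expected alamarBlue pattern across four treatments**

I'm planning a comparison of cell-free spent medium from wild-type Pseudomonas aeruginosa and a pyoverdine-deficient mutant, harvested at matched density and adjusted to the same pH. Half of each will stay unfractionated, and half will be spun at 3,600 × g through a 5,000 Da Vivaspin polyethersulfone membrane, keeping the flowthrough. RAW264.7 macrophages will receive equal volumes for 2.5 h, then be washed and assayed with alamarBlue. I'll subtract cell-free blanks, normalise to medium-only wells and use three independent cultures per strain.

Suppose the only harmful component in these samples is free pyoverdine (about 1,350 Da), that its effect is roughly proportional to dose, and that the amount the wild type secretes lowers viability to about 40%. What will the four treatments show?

The outcome depends on whether pyoverdine reaches the flowthrough. At about 1,350 Da, the free molecule is well below the 5,000 Da cutoff, so it should pass with the water at close to its starting concentration.

Could the membrane adsorb enough to matter? Pyoverdine is very water-soluble, polyethersulfone is a low-binding material, and a small membrane has little capacity compared with the micromolar amounts typically secreted. Even a loss of 10 to 20% would only move viability from 40% to roughly 46 to 52%. Making the flowthrough look harmless would require losing nearly all of it, which there is no reason to expect.

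The mutant medium lacks the only harmful component, so filtering it changes nothing that affects viability.

Unfractionated wild-type medium should therefore give about 40% viability, and wild-type flowthrough about the same or slightly higher. Unfractionated mutant medium and mutant flowthrough should both give about 100%.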